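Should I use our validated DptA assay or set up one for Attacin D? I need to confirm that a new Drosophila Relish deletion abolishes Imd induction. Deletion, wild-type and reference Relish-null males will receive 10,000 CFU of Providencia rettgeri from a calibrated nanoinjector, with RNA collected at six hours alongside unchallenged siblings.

Uneven dosing is a common fear, but the calibrated injector takes care of that.

A strongly driven marker does raise another question, because an output near its maximum can't show much further increase. Under your conditions, Diptericins can entirely overlook a missing Imd inhibitor that Attacin D detects, perhaps for that reason. Toll input, which differs among stimuli, can likewise hide the extra expression from losing a Relish-only repressor.

For either to mislead you, however, you would have to be seeking an increase. You are looking for induction to collapse, and Diptericin induction requires Relish. A high wild-type value just makes the contrast clearer.

Use your DptA assay. Labs report differing results on transcript sensitivity, so check the separation between the controls you already have. Wild type should induce strongly, and a deletion that abolishes signaling should stay down with the reference null.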